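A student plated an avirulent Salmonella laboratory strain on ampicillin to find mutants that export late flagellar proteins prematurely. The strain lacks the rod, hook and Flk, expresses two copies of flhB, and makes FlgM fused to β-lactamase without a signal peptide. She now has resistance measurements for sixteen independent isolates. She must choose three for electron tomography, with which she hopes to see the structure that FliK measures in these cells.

Ampicillin resistance shows that β-lactamase reached the periplasm, whichever route it took. With recessive flhB mutations masked, rare routes become prominent.

**1. Why not image the three most resistant isolates?**

About half the collection could carry secY (prl) alleles, which let Sec export the unchanged reporter. Resistance level cannot identify them. Delete fliP in every isolate and set aside those that stay resistant, checking them for secY changes or flgA signal peptide fusions.

**2. If a remaining isolate needs FliK, has it built something to measure?**

It need not have. A partly defective FliP, FliQ or FliR pore can let FliK act on FlhB without a rod or hook. Slower FliK passage is the likely explanation, although this is inferred.

**3. What should decide the use of microscope time?**

Sequence fliP, fliQ and fliR first. In pore mutants, restoring flk should block late export, and FlgE-Bla export is usually reduced, though normal export does not exclude them. Such mutants give no reason to expect a new structure. Reserve the search for flagellar isolates that remain unexplained, if any do.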